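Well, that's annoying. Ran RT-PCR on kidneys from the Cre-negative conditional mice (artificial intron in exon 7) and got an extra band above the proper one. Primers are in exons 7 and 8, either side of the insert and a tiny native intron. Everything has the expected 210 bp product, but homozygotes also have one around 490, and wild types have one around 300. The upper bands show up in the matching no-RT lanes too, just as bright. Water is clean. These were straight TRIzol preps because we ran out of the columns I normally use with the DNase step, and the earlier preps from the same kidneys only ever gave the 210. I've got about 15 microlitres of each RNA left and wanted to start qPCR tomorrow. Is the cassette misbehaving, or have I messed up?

This looks like genomic DNA carried over in the TRIzol preps, and nothing here suggests the cassette is misbehaving. The upper bands are just as bright without reverse transcriptase, and your DNase-treated preps from the same kidneys gave only the spliced product. The sizes fit too: 300 bp is your 210 plus about 90 bp of native intron, and 490 adds about 190 bp of cassette.

DNase the RNA today and you can still start tomorrow. I'd use TURBO DNA-free, since its removal reagent avoids a cleanup. Take 10 µl of each RNA, keeping the rest at minus 80, and make a 20 µl reaction with 2 µl of 10x buffer and 1 µl of enzyme. Kidney preps can be concentrated, so use less RNA if that would exceed about 4 µg. Incubate for 30 minutes at 37°C, add 2 µl of inactivation reagent, mix occasionally for five minutes, then spin. Leave a little liquid behind when you take the supernatant, because the pellet inhibits downstream reactions.

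Ordinary RNase-free DNase I also works. Use one unit per microgram, and add EDTA before heat inactivation as the supplier directs, since heating with magnesium fragments RNA. If you have enough of the earlier column RNA or its cDNA for every animal, you could simply use that, but don't mix prep types within a comparison.

Make fresh cDNA from equal amounts of treated RNA and repeat this PCR with no-RT controls. You want only the 210 band with RT and nothing without it. If the no-RT bands persist, digest again with less RNA. Only an upper band that depends on RT would make me revisit splicing.

Keep no-RT wells on tomorrow's plate, including for the reference genes, and look for no signal or a gap of at least five cycles, ideally ten. Check the melt curves if you're using SYBR, as that native intron is too short to stop genomic DNA amplifying.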